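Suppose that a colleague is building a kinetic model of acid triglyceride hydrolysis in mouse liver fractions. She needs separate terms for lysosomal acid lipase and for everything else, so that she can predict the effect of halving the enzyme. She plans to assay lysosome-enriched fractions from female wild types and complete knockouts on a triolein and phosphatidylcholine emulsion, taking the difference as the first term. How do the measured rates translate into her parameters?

Write the wild-type rate as W = L + N, where L comes from lysosomal acid lipase and N from other lipases. The knockout rate is K = N′. Subtraction gives W − K = L + (N − N′), which equals L only if the other activity is identical in both preparations. Knockout fractions might contain more of it, although that is unproven.

On phosphatidylcholine alone, K is close to W, so subtraction puts L near zero. Yet Lalistat 2, which inhibits the enzyme, takes away roughly three quarters of W. Her model would thus omit a major contributor.

Both terms should come from the same wild-type fraction. She should measure blank-corrected rates with vehicle, W, and with 20 µM Lalistat 2, R. Then N ≈ R and L ≈ W − R, and halving the enzyme predicts a rate of R + (W − R)/2 on that emulsion.

To expose the genetic deficiency, she should use 45 µM phosphatidylcholine/phosphatidylinositol at 3:1 molar, which favours L over N. For the model, she should fit each emulsion separately from its own vehicle and Lalistat pair.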